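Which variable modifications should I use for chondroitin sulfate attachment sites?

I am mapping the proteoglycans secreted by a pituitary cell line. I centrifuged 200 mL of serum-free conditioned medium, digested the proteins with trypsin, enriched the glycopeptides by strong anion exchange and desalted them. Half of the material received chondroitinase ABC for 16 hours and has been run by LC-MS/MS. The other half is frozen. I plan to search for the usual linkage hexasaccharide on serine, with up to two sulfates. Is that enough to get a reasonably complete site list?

Conditioned medium contains nucleic acids, even when it is serum-free and centrifuged, and anion exchange concentrates them along with your glycopeptides. They can inhibit chondroitinase ABC so strongly that the main remnant after 16 hours is an octasaccharide. Your search would miss those peptides without any warning.

The most useful change is to give your frozen half a nuclease treatment before the lyase.

1. Incubate it with benzonase for two hours at 37 °C in 50 mM Tris-HCl, pH 8.0, containing 2 mM MgCl2 and 1 mM CaCl2. Hold back an aliquot without benzonase as a control.
2. If a pilot digest is rich in nonsulfated oligosaccharides, compare their fragment spectra with hyaluronan and chondroitin standards. If they are hyaluronan, add Streptomyces hyaluronidase, 300 mU per 20 µg of glycosaminoglycan, hourly for four hours, and leave overnight. Hyaluronan may compete for the lyase, though this is less certain.
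3. Heat-inactivate, remove the fragments by ultrafiltration, and then add chondroitinase ABC.

For your existing data, allow additions to serine of 993.2809 + 379.1115n + 79.9568s Da, with n extra disaccharides and s sulfates. Begin with n from zero to four and optional sialic acid (291.0954 Da), then trim the list using spectra you have verified. Look especially for 1372.3924, 1452.3492, 1532.3060 and 1612.2628 Da, the octasaccharides with zero to three sulfates.

To judge completion, sum each remnant size over charge states, adducts and sulfate losses in the treated and control aliquots. Hexasaccharides should dominate after cleanup. In negative mode, extract m/z 458.06, which shows both singly charged monosulfated disaccharides and doubly charged disulfated tetrasaccharides. Digestion is nearly complete when tetrasaccharides are under about 1% of released products and nothing longer remains.

The evidence for this effect is narrow, and its size in tryptic samples probably depends on nucleic acid load and enzyme dose, so do run that control.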